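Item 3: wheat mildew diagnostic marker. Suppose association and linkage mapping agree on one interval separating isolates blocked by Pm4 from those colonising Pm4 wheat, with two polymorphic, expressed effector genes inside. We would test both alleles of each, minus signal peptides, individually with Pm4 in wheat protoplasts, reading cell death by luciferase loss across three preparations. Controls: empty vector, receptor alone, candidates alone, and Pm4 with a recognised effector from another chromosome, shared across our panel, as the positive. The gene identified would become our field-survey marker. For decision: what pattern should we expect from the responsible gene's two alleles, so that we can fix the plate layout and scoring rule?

The conventional expectation is that the allele from blocked isolates kills protoplasts with Pm4, while the allele from colonising isolates does not. That assumes the interval encodes the protein Pm4 recognises. Could every control behave and all four candidate constructs still do nothing?

The positive control suggests they could. It is an effector that Pm4 recognises, encoded on another chromosome and shared across the panel. The colonising isolates therefore already carry something that ought to get them blocked. Why do they grow? Losing recognition of a second effector would leave the first still triggering resistance. A more economical explanation is that the mapped interval lets them suppress that response.

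Might the shared effector instead be silent or altered in colonising isolates? If changes at its own locus explained the difference, the mapping should have pointed to that chromosome. Regulation from the mapped interval remains possible, but with two expressed, polymorphic effectors there, suppression is the better first hypothesis. A suppressor tested alone with Pm4 would look just like empty vector, and the right gene would be discarded.

The expected pattern therefore requires three components. With Pm4 and the recognised effector both present, the responsible gene's allele from colonising isolates should restore luciferase, while its allele from blocked isolates should leave the signal low or rescue much less.

Lay out the plate with each of the four alleles added to Pm4 plus the recognised effector, beside that same pair with empty vector. Keep the planned controls and pairwise wells, which would still reveal direct recognition or toxicity. Hold each component's dose and total DNA constant so that dilution cannot mimic rescue, and use an effector dose giving clear but submaximal death so that partial suppression is visible.

Score rescue relative to the pair with empty vector within each preparation. Advance a gene as the survey marker if its allele from colonising isolates rescues consistently across all three preparations and exceeds its counterpart, without raising luciferase on its own. That allele would then flag virulence on Pm4.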